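A small ant opens its jaws wider than a large one to bite the same sensor. Correcting both with one force-angle curve assumes that they share a best angle. They probably don't, so the correction can push the scaling of force with mass the wrong way.

I also read that KRas can give a slow binding signal by itself, probably because some of the protein only gradually becomes able to bind. A model lacking that step should overestimate how fast a competing nucleotide binds. In both cases, an untested simplification resurfaces in another number.

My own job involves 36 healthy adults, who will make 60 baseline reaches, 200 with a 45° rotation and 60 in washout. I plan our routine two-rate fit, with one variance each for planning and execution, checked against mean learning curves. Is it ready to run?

My single planning variance resembles the ants' single curve, and execution noise, like the competitor, stands to receive credit for what I omit. Fast planning noise apparently grows with the fast state's magnitude. Holding it constant would give me too much execution noise and too little planning noise, while the mean curves looked fine.

So first I'll make fast planning variance s² + κ²x_f², with x_f the fast state, and compare that with constant noise and error-dependent execution noise. AIC may barely separate them. I'll subtract noise-free trajectories and compare residual lag-one autocovariance, in 21-trial windows, with simulations of each. Extra planning noise persists and should lift it early in learning, whereas extra execution noise provokes reversals and should lower it.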